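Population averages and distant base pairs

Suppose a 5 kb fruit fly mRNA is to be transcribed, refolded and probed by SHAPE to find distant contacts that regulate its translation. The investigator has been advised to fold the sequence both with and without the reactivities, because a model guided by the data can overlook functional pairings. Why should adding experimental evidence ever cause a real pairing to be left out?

Part of the answer is that a functional pairing need not be present in most of the molecules probed. SHAPE measures average flexibility and does not identify partners. A rarely formed helix contributes little signal, so its strands can appear reactive or be assigned elsewhere, and the restraints favor structures without it.

This happens in refolded, protein-free tomato bushy stunt virus RNA, where both optimal and suboptimal SHAPE-directed models lack some functional long-range pairings. Whether the unformed pairings reflect refolding, absent proteins or fleeting contact is unsettled, but the procedure is the same in each case. For a fly mRNA, regard omissions as possible without presuming them.

Compute one structure with restraints, starting from a slope of 2.6 and an intercept of −0.8 kcal/mol, and another without. Leave pairing distance unlimited and change nothing else. Collect the distant helices from both, since the restrained fold finds contacts that thermodynamics misses and the unrestrained fold offers cheap, partial recovery. Retain candidates with reactive strands or competing partners, and accept those whose disruption alters translation and whose compensatory repair restores it.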